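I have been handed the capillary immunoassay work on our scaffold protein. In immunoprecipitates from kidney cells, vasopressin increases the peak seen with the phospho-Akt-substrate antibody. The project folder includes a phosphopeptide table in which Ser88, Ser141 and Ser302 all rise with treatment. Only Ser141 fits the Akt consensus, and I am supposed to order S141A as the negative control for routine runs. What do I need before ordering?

I should look upstream of the other two serines first. Both have arginines at −3 and −2, and lacking one at −5 does not hide them from this antibody. The capillary separates by size, so all three could feed one peak. I therefore expect S141A to keep a peak, which would make it a poor negative control. I cannot guess its area from the motifs.

I will order the singles, doubles and triple, and check the peptide coverage for basic sites we missed. Each construct will run beside wild type, with and without vasopressin. I will divide phospho-peak area by total scaffold area, subtract the untreated value, and divide by wild type's corresponding increase.

My control will be whichever combination brings induction to background while still binding its usual partners. That might yet be a single mutant, because the evidence for my expectation is limited and comes from blots.

Before naming individual sites, I will need add-backs and mutant-validated site-specific antibodies on endogenous protein. Vasopressin can raise cAMP, so I will also compare PKA and Akt inhibitors, checking each against a known substrate.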